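Whatever a recipe contains in bulk may influence the result, even if it is there only as support. Consider the protein CarH, which can carry an easily oxidised form of vitamin B12. Under oxygen-free conditions, that form disappears sooner in Tris buffer than in phosphate, possibly through direct reaction, so the protein's protective ability is underestimated.

Or consider putting DNA into Ilyonectria fungi stripped of their walls. The sugar that keeps them intact also governs success: mannitol works where standard sorbitol barely does. The reason is unknown, so these cases share a pattern without necessarily sharing a mechanism.

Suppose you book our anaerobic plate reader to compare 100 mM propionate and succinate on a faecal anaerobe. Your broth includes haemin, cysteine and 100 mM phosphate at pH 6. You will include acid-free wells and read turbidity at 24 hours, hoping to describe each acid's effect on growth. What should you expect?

Every well has the same abundant support ingredient, so its contribution cannot be separated from the treatment's. Phosphate occupies the place of Tris or sorbitol. If your strain behaves like the one gut anaerobe for which this is known, expect healthy controls, no growth with propionate and about a quarter of normal turbidity with succinate. You would call both potent inhibitors, although without added phosphate propionate inhibits only partly and succinate slightly helps.

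Buffer that is innocuous alone can thus amplify or reverse an acid's effect, possibly through ionic strength. Unlike the examples above, this has no established substitute, so we recommend varying concentration. Lay out both acids and the control at 0, 10, 50 and 100 mM phosphate, with blanks and three independent cultures. Normalise to the control at each level, and measure pH before and after growth. Use the weakest buffer that holds pH within 0.2–0.3 units, checking that the levels on either side agree.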